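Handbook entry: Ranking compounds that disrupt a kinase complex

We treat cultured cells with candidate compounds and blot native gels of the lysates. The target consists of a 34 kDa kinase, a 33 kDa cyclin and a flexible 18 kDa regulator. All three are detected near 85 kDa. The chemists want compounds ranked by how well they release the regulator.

Most people would first quantify regulator loss at 85 kDa, where the masses add up. That could rank compounds on the wrong species. A disordered regulator can push its complex much higher while its own oligomers occupy the expected position.

1. List free proteins, self-oligomers and complexes, since several may overlap.
2. Run dilutions of each pure protein on native and SDS gels. A ladder seen only natively suggests self-association.
3. Run verified, chilled, reconstituted complexes beside lysate. This step matters most because it locates the target. Membrane targets need matched detergent and lipid, or spiking into lysate, since both affect mobility.
4. Probe full lanes for every subunit, because cropping hides shifted complexes.
5. Compare kinase knockout and rescue cells at measured expression. Regulator signal that survives the knockout probably isn't the target.
6. Confirm by co-immunoprecipitation, because position alone cannot prove binding.
7. Rank compounds by loading-corrected loss of the validated band relative to vehicle.

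These effects are not seen consistently across labs, so recheck the standards in each gel system.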